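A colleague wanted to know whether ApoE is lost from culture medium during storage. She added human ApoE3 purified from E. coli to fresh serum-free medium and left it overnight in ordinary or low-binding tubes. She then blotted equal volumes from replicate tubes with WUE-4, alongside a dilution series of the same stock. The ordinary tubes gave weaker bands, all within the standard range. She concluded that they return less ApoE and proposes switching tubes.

The ApoE came from E. coli, which does not add the sialylated O-glycans that mammalian cells put on this protein. That determines how the weaker bands should be read.

WUE-4 can mislead when samples contain differently sialylated ApoE, as medium and lysate from liver cells may, because the sialylated forms give less signal. Such comparisons need neuraminidase and mock digests. Here every tube received the same unglycosylated stock, and fresh medium contains nothing that would sialylate it overnight. The enzyme would have nothing to remove.

Her direct densitometry is therefore appropriate. She should subtract local background, convert each band to an amount using her dilution series, and calculate recovery as the amount found divided by the amount expected in the loaded volume. The standards match the samples in molecular form, and the readings fall within their range. Provided that transfer was even and the difference exceeds the scatter among replicate tubes, her conclusion holds, and she can switch to the low-binding tubes.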